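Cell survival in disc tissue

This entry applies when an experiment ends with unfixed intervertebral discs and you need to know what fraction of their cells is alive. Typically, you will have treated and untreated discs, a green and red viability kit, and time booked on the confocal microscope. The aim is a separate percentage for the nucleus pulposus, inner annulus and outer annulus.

1. **Include freshly dissected tissue from every region.** Calcein AM can miss living outer annulus cells while ethidium homodimer-1 (EthD-1) still labels dead ones. Killed controls cannot reveal this.
2. Prepare a killed disc beforehand, since −20°C freezing leaves variable green signal. Use two liquid nitrogen/37°C freeze–thaw cycles, then 24 hours in 56°C PBS.
3. Remove bone and cut 3–5 mm pieces, separating regions because they stain differently.
4. **Digest for 1 hour at 37°C in 1 mg/mL Collagenase P** in serum-free, high-glucose DMEM. Otherwise, even small, healthy pieces can read a few percent viable instead of about 90%.
5. Stain in 1 mL serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 (1 hour, 37°C, dark).
6. Wash twice, coverslip in PBS and image immediately. Set exposures on both controls to avoid underexposing red.
7. Score 100 × green/(green + red) in at least three fields per piece, avoiding blade damage.
8. Require roughly 85% or more in every fresh region and near zero in killed tissue. Low fresh readings mean penetration needs troubleshooting first.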